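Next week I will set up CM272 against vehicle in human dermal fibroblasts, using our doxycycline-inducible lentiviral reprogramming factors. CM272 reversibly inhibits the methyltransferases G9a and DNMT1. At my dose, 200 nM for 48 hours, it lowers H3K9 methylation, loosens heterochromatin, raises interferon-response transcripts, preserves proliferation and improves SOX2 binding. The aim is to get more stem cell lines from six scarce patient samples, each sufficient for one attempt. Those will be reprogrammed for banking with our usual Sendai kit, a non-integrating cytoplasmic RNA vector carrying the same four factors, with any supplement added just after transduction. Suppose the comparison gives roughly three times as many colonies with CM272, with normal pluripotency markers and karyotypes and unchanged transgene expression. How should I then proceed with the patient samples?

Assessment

A threefold gain with unchanged transgene expression would suggest that CM272 makes fibroblasts more responsive to the factors. Looser heterochromatin and better SOX2 binding should help however those factors arrive, so that part of the benefit ought to transfer. Toxicity looks a small concern, since proliferation is preserved at this dose. Lasting damage also seems unlikely, because inhibition is brief and reversible and the resulting colonies would have normal markers and karyotypes.

The interferon response matters more, because the two vectors sustain expression differently. An integrated lentiviral cassette is transcribed by the host like any other gene, and is largely past the steps that antiviral defences block. Sendai remains RNA in the cytoplasm and must keep transcribing and copying itself to supply the factors as cells divide. Interferon-induced proteins such as PKR and the OAS enzymes inhibit translation and promote RNA degradation. CM272 could therefore make the chromatin more receptive while cutting the supply of factors, and unchanged lentiviral expression would offer no reassurance on that point.

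Adding the drug after transduction spares vector entry, but the following 48 hours coincide with early vector amplification, and antiviral proteins can persist after washout. Sendai has its own interferon antagonists, so the chromatin benefit might still win. However, the planned comparison cannot reveal that balance, and a net loss could cost a patient sample its only attempt.

The lentiviral result alone would therefore not justify adding CM272 to the patient cultures. That gap in the evidence is clear, although actual harm is only a plausible risk. Keep the six samples frozen and compare CM272 with vehicle using the actual Sendai kit on expendable fibroblasts, ideally from two or three donors, at the intended dose and timing. Count the colonies that yield stable pluripotent lines. Use the drug on the patient samples only if it consistently improves that yield, and otherwise reprogram them with the usual unsupplemented protocol.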